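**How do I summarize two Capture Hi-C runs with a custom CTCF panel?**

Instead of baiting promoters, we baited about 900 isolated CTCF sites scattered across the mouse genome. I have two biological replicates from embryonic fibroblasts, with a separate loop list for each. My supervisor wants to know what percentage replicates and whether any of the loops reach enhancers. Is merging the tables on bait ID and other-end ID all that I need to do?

Your lists come from sparse random samples of ligation products, so one loop often lands on different fragments in good replicates. Merging IDs misses those. With promoter baits, exact agreement spans under 10% for ChiCMaxima to roughly 50% for GOTHiC, without ranking their accuracy.

Measure each call's distance to the other replicate's nearest call for that bait, and pick a tolerance from the distribution, usually 20 kb. You'll gain matches but lose single-enhancer resolution. Report both percentages with denominators. Experience varies between labs, so check that shifted calls share peaks in your normalized, smoothed profiles.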